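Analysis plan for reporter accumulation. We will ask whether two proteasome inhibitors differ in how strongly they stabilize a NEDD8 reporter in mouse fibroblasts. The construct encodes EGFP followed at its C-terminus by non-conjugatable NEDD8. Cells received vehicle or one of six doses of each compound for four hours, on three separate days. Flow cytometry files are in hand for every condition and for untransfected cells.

The usual analysis treats a rise in mean fluorescence as a rise in protein, which fails if the accumulating protein is dark. That happens in mammalian cells when non-cleavable NEDD8 is joined directly to the N-terminus of GFP. Such a construct needs a spacer and a check of fluorescence per unit of protein before its flow data can be trusted.

Our construct carries NEDD8 at the C-terminus of EGFP, an arrangement not known to lose fluorescence. The problematic junction is absent, so we will analyze the existing files in the standard way, without recloning or extra calibration.

1. We will apply the same live, single-cell gates to all samples.
2. We will subtract the mean fluorescence of untransfected cells from each sample mean.
3. We will divide each corrected mean by the corrected vehicle mean from the same day.
4. We will plot these ratios against dose and compare the compounds, treating each day as one replicate.

Results will be reported as fold accumulation of the reporter, with confidence intervals.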